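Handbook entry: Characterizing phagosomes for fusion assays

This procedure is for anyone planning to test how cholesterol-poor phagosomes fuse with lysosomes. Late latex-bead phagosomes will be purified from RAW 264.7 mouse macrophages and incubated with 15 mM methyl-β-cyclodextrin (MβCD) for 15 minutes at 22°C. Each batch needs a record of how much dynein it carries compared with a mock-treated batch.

Most people would first divide dynein by Rab7. However, MβCD removes about half the Rab7 and flotillin while dynein stays bound and becomes less clustered, so the ratio falsely doubles.

1. Load equal numbers of mock-treated and extracted phagosomes, because neither marker is a stable reference.
2. Blot dynein and Rab7 separately across independent preparations, because labs disagree about this effect and ours needs checking.
3. If both fall, record motor loss. If only Rab7 falls, record dynein per phagosome and examine its arrangement and activity, since bound motors may still behave differently.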